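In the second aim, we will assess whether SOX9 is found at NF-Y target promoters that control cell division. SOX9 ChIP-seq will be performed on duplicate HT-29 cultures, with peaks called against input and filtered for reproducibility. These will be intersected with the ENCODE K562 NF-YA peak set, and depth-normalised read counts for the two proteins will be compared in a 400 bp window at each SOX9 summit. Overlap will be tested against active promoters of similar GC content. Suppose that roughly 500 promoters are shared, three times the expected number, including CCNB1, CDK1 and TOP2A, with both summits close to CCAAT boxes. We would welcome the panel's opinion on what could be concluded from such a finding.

Let's follow the chromatin through the procedure. Assuming standard formaldehyde fixation, we link proteins to one another as well as to DNA. SOX9 held at a promoter by NF-Y or another partner can therefore give the same peak as SOX9 gripping DNA itself. That is quite plausible with summits near CCAAT boxes, but our aim asks whether SOX9 is found there, and tethered SOX9 counts.

Next, sonication releases open chromatin readily, and beads and antibody can collect active promoters nonspecifically. Input only partly corrects this. However, we compare against active promoters of similar GC content, which should share much of that background. Residual stickiness would have to favour NF-Y promoters threefold and concentrate the signal near CCAAT boxes. That is less likely than real association, although loss of signal after SOX9 depletion would be the decisive check.

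Finally, our NF-YA data come from K562. NF-Y binding at core cell-cycle promoters is broadly shared among proliferating cells, so this is a reasonable map of its targets. Depth normalisation does not equalise antibodies or cell lines, though, so the window counts cannot give us relative amounts of the two proteins.

We could reasonably conclude that SOX9 in HT-29 preferentially associates with NF-Y target promoters, including those of CCNB1, CDK1 and TOP2A, close to their CCAAT boxes. That answers the aim. Recruitment by NF-Y would be a good next hypothesis, while direct DNA binding, simultaneous occupancy and regulation of these genes would remain to be shown.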